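A greasy drug can vanish from a tube of liver microsomes even without the cofactor needed to metabolise it. Nobody knows quite why, and the loss differs between preparations, so a borrowed control can invent metabolism.

I also read that the pellet calcium brings down from a mild seaweed extract gets weighed as alginate, though much of it is other material. In both cases, one contributor is credited with a mixed total.

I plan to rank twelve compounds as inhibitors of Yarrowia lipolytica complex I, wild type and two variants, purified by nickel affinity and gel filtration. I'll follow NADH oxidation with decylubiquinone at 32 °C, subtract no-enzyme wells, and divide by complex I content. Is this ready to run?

My signal is another disappearance, and anything that consumes the substrate will add to it. NADH loss is my pellet weight, and enzyme-free wells are my borrowed control, lacking whatever else each preparation contains. Good inhibitors could look incomplete.

Here, unlike the drug case, the extra contributor is known. Yarrowia's alternative NADH dehydrogenase, NDH2, can pass through both columns in varying amounts and ignores piericidin A. Even a dead variant can seem active and resistant. Nor can I use piericidin wells as each preparation's own blank, since a variant might really be resistant.

So it isn't ready. I'll start reactions with 200 µM deamino-NADH, which NDH2 essentially doesn't oxidise, and measure the baseline using wild type plus 1 µM piericidin. Only variants clearly above that baseline will be screened or have their rates divided by content.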